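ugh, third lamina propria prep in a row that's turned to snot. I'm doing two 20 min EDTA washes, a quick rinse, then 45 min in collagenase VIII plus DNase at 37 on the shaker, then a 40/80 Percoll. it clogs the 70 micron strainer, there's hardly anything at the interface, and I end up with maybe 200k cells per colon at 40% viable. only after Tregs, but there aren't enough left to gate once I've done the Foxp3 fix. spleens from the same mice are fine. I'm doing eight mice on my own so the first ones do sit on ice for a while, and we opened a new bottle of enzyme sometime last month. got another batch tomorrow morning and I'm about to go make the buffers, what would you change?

My bet is overdigestion by the new collagenase, with DNA from dying cells making the snot. Use the old lot if there's any left. Otherwise, halve the concentration and stop at 25 to 30 minutes with cold medium containing serum.

EDTA carryover also inhibits both enzymes, so replace the quick rinse with two proper washes. Digest in medium containing calcium, magnesium, 5% FCS and fresh DNase at 0.1 mg/ml.

Do four mice at a time to cut the wait. Skip Percoll, strain through 100 microns, and use CD45 and a fixable viability dye to gate.

Split one colon between the current and gentler digests, and check viability before fixing. If gentler wins, keep it. If both recover, blame the rinse or wait. If both fail, borrow another lot.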